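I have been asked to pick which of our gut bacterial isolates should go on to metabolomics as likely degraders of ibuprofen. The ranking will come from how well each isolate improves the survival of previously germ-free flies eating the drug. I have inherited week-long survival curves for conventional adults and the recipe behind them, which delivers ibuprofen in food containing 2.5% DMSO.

My ranking will mislead us if the solvent is doing the killing. Germ-free adults can die from 2.5% DMSO even when conventional flies cope, so an apparent rescue might have nothing to do with ibuprofen. Adding solvent-free vials would expose that without salvaging the ranking.

I will use 0.25% throughout, adding 250 µL of fully dissolved 400× stock per 100 mL, and redo the conventional curves. That level is not proven harmless, even after recolonization, so I will first compare vehicle with plain food in every group, including each isolate. If survival drops, I will dilute further. Then I can rank isolates using drug effects measured against their own vehicle controls.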